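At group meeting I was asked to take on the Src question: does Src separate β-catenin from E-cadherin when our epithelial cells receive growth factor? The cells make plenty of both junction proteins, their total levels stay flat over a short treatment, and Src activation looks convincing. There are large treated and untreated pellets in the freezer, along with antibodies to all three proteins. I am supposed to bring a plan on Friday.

Most people would start by precipitating β-catenin and probing for E-cadherin, and I nearly wrote that down. But Src probably touches a tiny part of all that junctional material at any moment. Supposing it holds one complex in two hundred, breaking every one would remove just half a percent of my signal.

I will fish with the total Src antibody and see what comes along. That calls for milligrams from each pellet, a buffer trial to make sure β-catenin stays attached, and IgG lanes to judge weak bands. From each eluate I need two numbers, E-cadherin divided by β-catenin and β-catenin divided by Src. If treatment lowers only the former, Src's complexes have a different composition. If the two junction proteins decline in step, Src has simply let go.

I cannot exclude Src picking up β-catenin that was already free, though a follow-up with an inhibitor will test whether activity is needed. Any spare lysate goes to the β-catenin pulldown, which would be the informative one if disrupted complexes pile up after Src leaves.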